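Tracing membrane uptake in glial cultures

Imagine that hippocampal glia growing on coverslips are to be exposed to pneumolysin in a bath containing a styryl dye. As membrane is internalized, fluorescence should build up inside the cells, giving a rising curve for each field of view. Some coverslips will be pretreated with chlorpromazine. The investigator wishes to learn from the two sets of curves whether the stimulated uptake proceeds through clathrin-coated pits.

The outcome depends on how much toxin is used. Chlorpromazine inhibits this uptake at a low pneumolysin dose, whereas at higher doses it increases cytotoxicity and inhibition is lost, possibly because the injury masks it. Overlapping curves at a high dose therefore cannot rule out clathrin. Set the toxin at about 1 hemolytic unit per ml.

Prepare coverslips with vehicle, inhibitor, toxin and the mixture, and verify the inhibitor against transferrin. During the uptake period, determine the share of cells that admit propidium iodide in each condition. The mixture matters most, since testing the agents separately misses the harm they do together.

Normalize each curve first to its own starting fluorescence and then to its toxin-free counterpart. For the mixture, that counterpart is inhibitor alone. No such division repairs a result affected by combined injury.

When the mixture adds damage beyond that seen with the single agents, withhold judgment and measure uptake and permeabilization again with less pneumolysin. When it lowers uptake and leaves damage unchanged, assign clathrin a role at the dose tested.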